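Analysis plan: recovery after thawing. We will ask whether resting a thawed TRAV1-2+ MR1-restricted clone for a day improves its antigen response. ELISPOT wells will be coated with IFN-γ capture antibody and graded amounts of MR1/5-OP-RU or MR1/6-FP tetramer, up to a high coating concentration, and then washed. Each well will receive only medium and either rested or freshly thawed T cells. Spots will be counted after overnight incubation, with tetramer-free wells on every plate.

MR1/6-FP will serve as the negative control in the standard way. The circumstance that calls this control into question is a high concentration of tetramer given to dendritic cells, where it elicits IFN-γ, albeit on qualitative evidence from a lone clone. Our tetramer is bound to a washed plate, and the wells hold no presenting cells. MR1/6-FP is silent in that format, so no preliminary dose search in coculture is required.

For each thaw, resting condition and coating concentration, we will average the replicate wells. The specific response will be the mean MR1/5-OP-RU spot count minus the mean MR1/6-FP count at the same coating concentration. Tetramer-free wells will be reported alongside to show spontaneous secretion. Equal numbers of viable cells will be plated, so that cell death during the rest is not mistaken for a change in responsiveness.

Rested and freshly thawed cells will be paired by frozen batch. We will retain the entire coating range and judge the benefit of resting from the paired, control-subtracted curves.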